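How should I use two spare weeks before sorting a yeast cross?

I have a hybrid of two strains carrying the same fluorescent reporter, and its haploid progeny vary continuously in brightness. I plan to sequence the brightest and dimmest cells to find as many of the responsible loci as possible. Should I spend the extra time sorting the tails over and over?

Best answer: Spend it on meioses first. Mate the spores randomly in bulk and sporulate again, then repeat, keeping the population large and unselected. Only then sort haploids.

After one meiosis, neighboring alleles usually travel together, so one that raises brightness can cancel one that lowers it. Repeated sorting mostly amplifies their net effect. Recombination separates them, revealing more loci and locating them more precisely.

Evidence for cancellation is indirect and results vary between labs, so also sort some first-generation progeny and compare locus counts at the same false discovery rate.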